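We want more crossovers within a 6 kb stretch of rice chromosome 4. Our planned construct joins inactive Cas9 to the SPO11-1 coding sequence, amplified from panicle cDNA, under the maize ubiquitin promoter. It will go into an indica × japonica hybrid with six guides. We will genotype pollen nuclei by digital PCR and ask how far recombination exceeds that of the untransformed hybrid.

The insert lacks introns, and such fusions can be inactive in rice. Use genomic SPO11-1, and confirm that it rescues a sterile spo11-1 null while dCas9 alone does not.

Scored recombinants comprise true crossovers plus similarly frequent typing errors. Thus the test rate is T ≈ t + B, and the control rate is C ≈ c + B. Mixed parental pollen, run alongside, contains no true recombinants and measures B. Therefore t/c ≈ (T − B)/(C − B), whereas T/C shrinks toward one. Stimulation varies between laboratories, so retest any increase in progeny.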